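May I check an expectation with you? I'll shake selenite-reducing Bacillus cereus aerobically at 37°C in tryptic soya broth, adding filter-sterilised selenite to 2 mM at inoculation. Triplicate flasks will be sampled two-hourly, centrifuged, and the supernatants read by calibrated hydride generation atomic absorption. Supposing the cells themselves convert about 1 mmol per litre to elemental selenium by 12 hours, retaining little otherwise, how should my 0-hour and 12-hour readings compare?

If this experiment misled you despite a good calibration, the likeliest place would be between the centrifuge and the instrument. Bacterial elemental selenium forms nanoparticles, and some can stay suspended after a spin that pellets cells. A total-selenium method would count them as still dissolved and understate the conversion, which clean standards would never reveal. Hydride generation, however, responds to selenium(IV), and elemental particles give essentially no hydride. They would matter only if you reoxidised them, for example by nitric acid digestion, and your plan includes no such step.

The broth could also reduce some selenite itself, a loss you would credit to the cells. To shift the result appreciably, it would need to remove at least 0.1 mM, consuming roughly 0.4 mM thiol. Aerated tryptic soya broth is unlikely to offer that much, and its glucose reacts very slowly with selenite at 37°C. Adding filter-sterilised selenite avoids the heating that would encourage that reaction, so the abiotic loss should be small beside 1 mM.

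You should therefore see the 12-hour reading at about half the 0-hour reading, falling from about 2 mM to about 1 mM, or roughly 158 to 79 mg of selenium per litre after correcting for dilution into the calibration range. The cultures should turn orange-red, and a faint tint in the undigested supernatant would not change that comparison.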